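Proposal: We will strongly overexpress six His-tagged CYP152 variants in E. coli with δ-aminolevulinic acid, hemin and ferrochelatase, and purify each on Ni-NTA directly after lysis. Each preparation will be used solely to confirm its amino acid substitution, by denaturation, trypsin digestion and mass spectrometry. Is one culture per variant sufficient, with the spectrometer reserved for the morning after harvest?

Review: This timetable takes an abundantly expressed, cofactor-binding protein straight from cell to column. Such preparations can include many molecules without their cofactor, which misleads whenever protein mass is taken to mean functional enzyme. CYP152s can be roughly half apoprotein despite supplemented growth. For catalytic work, I would ask for an extra day to incubate the clarified lysate for 16 hours with 0.02 mg hemin per mg total protein, bringing occupancy to about 75%.

These samples, however, will be unfolded and cut into peptides. Loaded and empty molecules have the same amino acid sequence, so any mixture of them reports the same substitution. The measurement needs only micrograms, and identifying a residue doesn't call for replicate cultures. Grow one of each, purify immediately, digest overnight and keep the morning reservation.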